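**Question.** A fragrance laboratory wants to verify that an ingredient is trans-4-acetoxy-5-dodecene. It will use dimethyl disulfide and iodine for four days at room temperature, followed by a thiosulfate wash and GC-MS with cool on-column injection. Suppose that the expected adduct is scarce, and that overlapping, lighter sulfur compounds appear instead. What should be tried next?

**Model answer.** Breakdown in a hot injector would be the first thought, but the injection is cool.

More telling is that the targeted bond has a potential leaving group next door. Reagents act on whatever is susceptible, so a single substance can emerge as a family of products. Sulfamide synthesis offers a precedent: pure amino esters heated with base can give mixed diastereomers, probably through reversible proton loss. Here iodine and the disulfide may be attacking the allylic acetate, making a sound ingredient seem adulterated.

In fatty chains, such acetates give mainly two isomeric allylic mono(methylthio) compounds, with tris(methylthio) products still minor after four days. Free allylic alcohols give mainly the normal bis adduct, but acid hydrolysis converts it mostly to thioethers. For this shorter fragrance molecule, that behaviour is a suspicion to test.

Put an authentic standard through the whole procedure. Exchange should give products 12 mass units below the starting ester, with any tris compounds 94 above those. Inspect spectra across each peak for overlapping isomers. If the standard reproduces the pattern, the peaks locate only the three-carbon allylic unit. Hydrogenate untreated ingredient over Adams' catalyst, locate the oxygen by alpha cleavage, and assign the double bond to the unit's other two carbons.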